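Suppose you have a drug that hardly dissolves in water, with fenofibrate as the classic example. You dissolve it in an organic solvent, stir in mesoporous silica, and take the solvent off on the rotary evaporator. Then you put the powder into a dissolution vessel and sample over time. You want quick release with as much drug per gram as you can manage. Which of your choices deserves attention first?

Look first at how hot the liquid is while it evaporates. Most of you would select 40 °C and switch on the pump. You would get some crystals and distinctly slower release. We think hot solvent holds the drug in solution long enough to get into the pores, though that explanation is unproven.

So leave the pump off and the system vented. Rotate at about 50 rpm and let the solvent boil, which for ethyl acetate means 77 °C. When you see no more liquid, usually within half an hour, go below 10 mbar for 30 minutes, and check residual solvent.

Could you keep the vacuum and just turn up the bath? No, because the pressure determines where the liquid boils.

This change can gain you more than swapping solvents, so make it before sacrificing loading. Around 30% is realistic for fenofibrate in 16–19 nm pores. For other drugs, evidence is lacking, so compare hot and cool batches by non-sink dissolution. If heat degrades yours, choose a lower-boiling solvent.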